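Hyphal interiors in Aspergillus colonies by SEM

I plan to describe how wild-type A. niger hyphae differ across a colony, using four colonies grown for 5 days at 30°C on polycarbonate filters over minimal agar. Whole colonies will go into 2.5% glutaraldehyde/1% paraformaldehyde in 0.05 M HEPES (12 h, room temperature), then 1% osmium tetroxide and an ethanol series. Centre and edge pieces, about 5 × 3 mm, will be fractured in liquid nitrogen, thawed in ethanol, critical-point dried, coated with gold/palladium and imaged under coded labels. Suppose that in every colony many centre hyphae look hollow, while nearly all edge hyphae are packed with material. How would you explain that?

The most likely explanation is hyphal age. The edge consists of young, growing hyphae full of cytoplasm, while the centre contains older hyphae that have become heavily vacuolated or emptied.

A colony extends at its margin, where tips are supplied with ribosomes, mitochondria and vesicles. By day five, the centre has been drawing on the same patch of minimal agar for days. As nutrients run low, vacuoles enlarge, and autophagy and autolysis recycle cell contents to support growth and conidiation. Watery vacuoles leave cavities after drying, so both vacuolated and dead compartments look hollow.

Could fixation and dehydration have emptied them instead? That would require wholesale loss of cytoplasm in the centre alone. Both regions are fixed together, 12 hours is ample for a thin colony, and aldehydes followed by osmium retain most protein and membrane. The packed edge hyphae show that contents survive your processing. Shrinkage may alter fine texture, but is very unlikely to create this contrast in all four colonies, so I would describe it as real, age-related differentiation.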